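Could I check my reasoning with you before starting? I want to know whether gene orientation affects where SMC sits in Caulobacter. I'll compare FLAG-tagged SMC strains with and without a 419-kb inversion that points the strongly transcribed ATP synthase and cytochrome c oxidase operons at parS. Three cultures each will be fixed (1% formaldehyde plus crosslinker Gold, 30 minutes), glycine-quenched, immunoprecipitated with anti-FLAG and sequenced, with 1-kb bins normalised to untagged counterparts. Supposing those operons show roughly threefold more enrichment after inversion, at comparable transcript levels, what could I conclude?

The first thing I notice is that these are heavily transcribed operons, just the sort of DNA that turns up non-specifically in ChIP. Could that give you the threefold rise? The stickiness would have to increase about that much on inversion. But you're comparing the same sequences at comparable transcript levels, so any expression-related background should be similar in both strains. Each is also normalised to its own untagged counterpart, which accounts for DNA that comes down with the antibody or beads alone. That artefact might contribute to the baseline peak, but it doesn't explain the difference.

So, provided the three cultures agree, I'd conclude that the inversion really increases SMC occupancy at those operons, and that this supports your idea that orientation affects where SMC sits. Once they point at parS, their polymerases run head-on into SMC travelling outwards, and the natural interpretation is that SMC slows or stalls there and accumulates. The threefold figure describes relative occupancy averaged over the population. Your reasoning holds, and I'd start the experiment.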